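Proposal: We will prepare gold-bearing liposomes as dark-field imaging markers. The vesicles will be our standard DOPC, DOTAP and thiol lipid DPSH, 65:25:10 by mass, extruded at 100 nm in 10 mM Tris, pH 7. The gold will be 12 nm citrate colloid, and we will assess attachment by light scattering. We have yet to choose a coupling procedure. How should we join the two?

Review: Salt-induced aggregation is the customary concern with citrate gold, but this buffer is dilute enough. Joining colloids in so little salt can fail in another way, since poorly screened repulsion prevents contact. That requires charges of the same sign. It happens with plain DOPC/DPSH vesicles, whose anionic phosphate keeps citrate gold from reaching the thiols unless the membrane is first made positive.

Your standard mixture, however, is one quarter DOTAP, a cationic lipid that brings it to around +38 mV. These vesicles already attract the gold, so simple mixing is appropriate. Add 100 µL of liposomes at 3 mg/mL to 220 µL of stirring colloid, roughly 1 mM in gold atoms, and stir for two hours at room temperature. Vary the ratio and adopt the highest loading that remains dispersed.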